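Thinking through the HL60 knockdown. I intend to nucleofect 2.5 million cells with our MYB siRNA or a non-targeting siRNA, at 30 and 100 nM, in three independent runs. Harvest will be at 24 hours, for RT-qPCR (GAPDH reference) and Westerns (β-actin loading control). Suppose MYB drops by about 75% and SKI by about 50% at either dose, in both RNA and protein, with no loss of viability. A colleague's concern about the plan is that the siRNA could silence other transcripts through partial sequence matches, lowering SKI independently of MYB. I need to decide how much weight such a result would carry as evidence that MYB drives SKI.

The non-targeting control has a different sequence, so it cannot exclude partial matches. Agreement between doses helps little, since both could be saturating. The question is how likely this siRNA is to hit SKI by accident.

Partial matches typically lower a few hundred of the roughly 10,000 expressed genes, most of them modestly, with perhaps a few dozen halved. As a rough estimate, the chance of halving one particular gene is around a percent, or a few percent allowing for knock-on effects. That would matter greatly if I had picked SKI from a list of everything that fell. But I have named it and the direction beforehand, so an accidental hit would be quite a coincidence. A 50% fall within 24 hours of a 75% knockdown, in viable cells, is much more readily explained by loss of MYB.

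The result would be good evidence that MYB sustains SKI expression in HL60, directly or indirectly. I'll run it as planned and build on it, expecting the customary second siRNA for publication to agree.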